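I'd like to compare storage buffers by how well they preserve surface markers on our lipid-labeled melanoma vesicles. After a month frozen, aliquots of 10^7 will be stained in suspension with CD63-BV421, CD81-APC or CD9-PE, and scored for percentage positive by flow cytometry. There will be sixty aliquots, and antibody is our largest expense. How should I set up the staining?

With so many tubes, you will be drawn to the smallest reaction in which reagent still outnumbers its targets. But that arithmetic only shows that enough molecules are present. It doesn't show that they label everything, and a setup that suits one target can leave another largely undetected.

In your panel the vulnerable target is CD63. At 10^7 vesicles and 10 µg/mL antibody, going from 100 to 25 µL cuts its positive percentage about fourfold, while CD81 and CD9 are indifferent to volume. Nobody knows why. You could end up believing that storage strips CD63 from most vesicles when the staining had simply missed it.

Give each marker its own reaction. Start CD63 at 10 µg/mL in 100 µL, CD81 at 5 µg/mL in 25 µL, and CD9 at 2.5 µg/mL in 25 µL, mixing for 45 minutes at room temperature in the dark. Don't count on doubled antibody to make a small CD63 reaction work. Before freezing anything, vary volume, concentration and vesicle input for each marker, with matched isotypes. Adopt the cheapest condition where more volume, more antibody and fewer vesicles all fail to raise the percentage.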